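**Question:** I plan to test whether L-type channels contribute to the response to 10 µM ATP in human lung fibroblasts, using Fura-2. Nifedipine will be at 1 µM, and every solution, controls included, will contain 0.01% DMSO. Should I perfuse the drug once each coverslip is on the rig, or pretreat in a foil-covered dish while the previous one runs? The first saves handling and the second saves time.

**Best answer:** People usually ask about the solvent, but your DMSO is low and identical throughout, so it won't explain a difference.

What concerns me is that you're inferring a protein's job from the difference one inhibitor makes. Inhibitors can disturb neighbouring processes, and when those feed the same readout, their effects get booked to the official target. Neuroscientists meet this in dendrites. T-type calcium channel blockers also shrink the voltage spike that opens other channels, so the lost calcium probably overstates the T-type share.

For you, anything the drug did to calcium in the covered dish would go unseen. You could start from a raised baseline or depleted stores, get a smaller ATP response and call it channel block.

So perfuse on the rig, with the camera running. Nifedipine on its own can raise cytosolic calcium in lung fibroblasts at your concentration. The evidence is narrow and the mechanism unsettled, so find out what your line does.

Before using any drug, try 50 mM KCl, swapped for equimolar NaCl, and then ATP. Cells that respond only to ATP are unlikely to have an L-type contribution. If potassium works, give fresh coverslips two minutes of baseline and five to ten minutes of nifedipine from a shielded reservoir, taking brief ratio pairs every 5–10 seconds. Treat vehicle identically. If nothing moves, add ATP with the drug still present. If calcium climbs, subtraction won't repair it, so move to a structurally unrelated blocker and watch its wash-in too.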